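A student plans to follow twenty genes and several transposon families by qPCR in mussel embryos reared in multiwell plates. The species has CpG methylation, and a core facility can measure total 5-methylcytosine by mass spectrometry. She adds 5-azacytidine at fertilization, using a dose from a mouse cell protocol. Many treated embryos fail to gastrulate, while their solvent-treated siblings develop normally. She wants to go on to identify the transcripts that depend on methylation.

Question 1. What would a quick list of "methylation-dependent transcripts" from these plates get wrong?

Answer. It could credit demethylation with the effects of poisoning. In invertebrate embryos, 5-azacytidine can prevent gastrulation without detectably lowering methylation. Cytidine analogs transfer unreliably from mammals, and even between related species. Using qPCR and mass spectrometry changes none of this, because the trouble arises in the embryo.

Question 2. How should she choose a treatment?

Answer. Above all, she should compare several compounds and measure methylation directly. She should split at least three independent crosses among matched solvent controls and inhibitors, including zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (about 5 µM). Zebularine gives a loss of a few percent in Owenia but is toxic in Nematostella, where GSK-3484862 removes most methylation without visible defects. Neither can be assumed to work in mussels.

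She should score first cleavage, gastrulation, survival, size and larval organs, such as the gut, ciliary band and apical organ, keeping arrested or disorganized embryos apart from small but patterned larvae. Mass spectrometry of RNA-free DNA gives the methylated fraction of all cytosines. For a CpG-specific value, she can use shallow enzymatic methyl sequencing with conversion controls, dividing methylated CpG calls by all CpG calls. She then subtracts treated from control within each cross and reports absolute and relative loss. The right dose is the lowest giving reproducible loss, however modest, with gastrulation and body plan intact.

Question 3. How should she run and interpret the main experiment?

Answer. For 80% power to detect the pilot's loss, d, she needs roughly 8(s/d)² + 2 crosses, where s is the standard deviation of paired differences. She should reconfirm loss globally, since scattered changes may escape regional tests. Responding loci that were unmethylated in controls suggest indirect or off-target effects. Her transposon assays should distinguish intergenic copies from those transcribed with host genes. Finally, claiming dependence on methylation requires independent support, such as genetic disruption.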